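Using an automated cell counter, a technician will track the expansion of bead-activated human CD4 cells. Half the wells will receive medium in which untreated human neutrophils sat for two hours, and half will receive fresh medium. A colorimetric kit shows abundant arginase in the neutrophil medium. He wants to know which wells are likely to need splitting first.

Predict from conditioning time, and expect the neutrophil medium wells to fill first. Roughly, growth relative to control equals the stimulatory boost multiplied by the fraction of growth that the remaining arginine permits. The first term rises within minutes, as neutrophils release a small factor. The second falls slowly, outweighing it only after about 48 to 72 hours of conditioning. At two hours, their product can therefore exceed one without any inhibitor. The kit reports enzyme capacity, which gives neither term. These timings are thinly established, so check against a three-day harvest.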